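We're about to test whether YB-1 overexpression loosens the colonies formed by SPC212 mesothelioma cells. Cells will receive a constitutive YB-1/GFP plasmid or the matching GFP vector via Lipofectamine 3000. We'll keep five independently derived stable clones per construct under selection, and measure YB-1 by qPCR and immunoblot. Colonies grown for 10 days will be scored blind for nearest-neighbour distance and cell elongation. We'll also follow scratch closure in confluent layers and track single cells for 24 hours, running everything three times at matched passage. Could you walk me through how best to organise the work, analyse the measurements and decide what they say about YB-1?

Run it as planned, treating the clone as your unit of replication. Confirm YB-1 levels, then assay all ten clones side by side at matched density. Average colonies or cells within each run, then the three runs within each clone. Compare five against five with Welch's t-test, showing every clone and the difference with its confidence interval. Make nearest-neighbour distance the primary outcome, with elongation, scratch closure and single-cell speed as support.

Consistently wider spacing and greater elongation would mean that YB-1 overexpression loosens these colonies. Faster single cells would add that it increases motility, which scratch closure alone cannot separate from proliferation. A tight interval around zero would argue against a meaningful effect.

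Individual clones do have quirks, but these would have to fall in the same direction across independently derived YB-1 clones to mimic an effect, and your test measures the difference against exactly that variation. Both groups also share transfection, GFP, selection and passage history, so adaptation to culture is an unlikely explanation for a consistent difference.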